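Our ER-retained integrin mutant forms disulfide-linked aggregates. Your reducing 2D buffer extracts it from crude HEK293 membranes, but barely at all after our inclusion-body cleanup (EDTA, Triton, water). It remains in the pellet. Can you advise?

The Triton has most likely made the aggregates harder to dissolve. Unlike bacterial inclusion bodies, these can be embedded in membranes, and non-ionic detergent can merge them into larger clumps that resist reducing 2D buffer, probably because exposed transmembrane segments stick together. Further disulfides may also form during washing.

I'd return to crude membranes, since those work, and keep any washes detergent-free. For a cleaner sample, wash them in 0.1 M sodium carbonate for 30 minutes on ice, pellet at 100,000 g for 45 minutes and rinse once in 10 mM Tris. This removes many luminal and peripheral proteins while retaining the bilayer. Extract the wet pellet for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS, 1% ASB-14 and fresh 50 mM DTT.

Proteins differ, so confirm the cause by running your present cleanup with and without Triton, then blot equal proportions of extract and residue. To check for oxidation, include a Triton-washed sample with 20 mM N-ethylmaleimide from lysis onwards. Better recovery in that sample implicates new disulfides, while no change favours hydrophobic packing.

You can probably rescue existing pellets by sonicating in 2% SDS with 50 mM DTT and heating at 70°C for ten minutes, after rinsing out any urea. Cool and dilute at least tenfold into 2D buffer containing 4% CHAPS. Integrins are large and enter strips poorly, so use active rehydration at 30 to 50 V, and rely on 1D blots for total amounts.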